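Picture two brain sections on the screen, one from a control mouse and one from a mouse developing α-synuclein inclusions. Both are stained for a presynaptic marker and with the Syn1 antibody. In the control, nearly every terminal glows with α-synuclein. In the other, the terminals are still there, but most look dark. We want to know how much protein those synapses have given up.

Remember that darkness only tells you the antibody did not bind. Syn1 needs residues 91–99, right beside the fibril core, and aggregation may put them out of reach. So stain neighboring sections with an antibody to the far C-terminus. Find terminals by their marker, average the background-corrected brightness per animal, and take 100 × (1 − affected mean / control mean) for each antibody. When both fall, you have good grounds for depletion. Yet terminals that seemed vacant may now look merely dimmer. Masking is a plausible, unproven reason, which is why you show both results.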